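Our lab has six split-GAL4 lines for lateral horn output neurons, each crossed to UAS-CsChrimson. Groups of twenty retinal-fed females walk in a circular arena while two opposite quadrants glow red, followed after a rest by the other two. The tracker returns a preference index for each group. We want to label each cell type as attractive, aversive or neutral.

Empty split-GAL4 flies carrying the effector can favor red light, even when empty conventional GAL4 flies do not. Evidence is limited, so measure our own baseline.

1. Cross both empty hemidrivers to our CsChrimson stock, because conventional GAL4 cannot substitute.
2. Interleave these controls, matching retinal, rearing and illumination, so conditions cannot explain differences.
3. Test mean line index minus mean control index, counting groups as replicates and correcting for six comparisons, because testing against zero includes the background attraction.
4. Label reliably negative differences aversive. A line scoring zero qualifies if controls reliably score higher.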